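Tiny voltage blips in a fly's muscle are normally read as single packets of neurotransmitter. At overexcitable synapses the blips are enlarged, probably because several packets arrive together. Dividing a full response by this supposed unit then gives too few packets.

In sequencing, a well meant to hold one white blood cell can pass quality control while carrying haemoglobin transcripts, probably from an unnoticed red cell. In both cases a group is accepted as an individual, which lowers the number and raises the apparent content of each.

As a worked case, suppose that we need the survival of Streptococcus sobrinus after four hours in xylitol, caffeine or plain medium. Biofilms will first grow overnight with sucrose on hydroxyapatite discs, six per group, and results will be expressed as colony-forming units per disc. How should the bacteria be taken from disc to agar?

Here a cohesive mass must become countable units, and any piece left whole will register once. The colony corresponds to the blip or the well, and its extra founders to the hidden packets or cells. A treatment that increased cohesion would therefore mimic killing.

In the related S. mutans, both compounds can produce sonication resistance within four hours, apparently by inducing a surface lectin that grips matrix glucans. For S. sobrinus this is only a suspicion, which a pilot should settle.

Sonicate spare discs from all three groups for 4, 8, 12 and 16 ten-second cycles, keeping them ice-cold. Photograph at least three fields per sample, and divide the area of objects larger than a pair by total cell area. Let the most resistant group set the duration for all, choosing the shortest that leaves this fraction similarly low throughout. Verify that it does not depress control viability before plating the experiment.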